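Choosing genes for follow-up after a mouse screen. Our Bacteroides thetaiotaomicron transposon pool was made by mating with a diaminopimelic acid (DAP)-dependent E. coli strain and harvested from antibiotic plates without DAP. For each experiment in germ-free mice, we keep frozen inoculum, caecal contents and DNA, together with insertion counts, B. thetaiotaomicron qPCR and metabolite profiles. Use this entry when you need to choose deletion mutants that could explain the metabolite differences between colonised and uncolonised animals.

Most people begin by matching the altered metabolites to Bacteroides pathways. That can waste months of cloning if E. coli caused the changes. The mating donor usually resists the transposon's antibiotic, can survive DAP withdrawal, and meets little competition in a germ-free gut. Neither our qPCR nor sterile control mice would expose it. How often this happens is unknown, so establish who was present first.

1. Plate the outgrown inoculum aerobically with and without DAP, because air excludes Bacteroides. Growth only with DAP suggests donor, while growth without it suggests an escapee or another contaminant. No colonies from N library cells puts the culturable donor fraction below about 3/N at 95% confidence.

2. If you find donor, add an independent counterselection that Bacteroides tolerates. Recheck purity and insertion diversity, since cleaning can lose mutants.

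3. Whatever the plates show, run shotgun profiling, or at least E. coli qPCR, on the stored DNA. This step matters most, because rare survivors can expand in mice. Include germ-free samples, extraction blanks and a donor-spiked control. Confirm positives by donor-specific markers and culture, since dead cells also leave DNA.

4. Multiply each species' genome-size-corrected share of bacterial reads by total cells per gram from flow cytometry. This gives the loads the animals actually carried.

5. Record monocolonisation with its detection limit, or mixed exposure with both loads, so that later users know what was tested. For untested experiments, write "animals given the library" and note that donor carryover was not excluded.

6. Now choose genes. If only Bacteroides was detected, proceed with pathway matching. Otherwise, first reproduce the key differences with pure wild type or a verified donor-free pool, especially for acetate, formate, lactate, succinate, ethanol and ethanolamine, which E. coli makes or consumes. Plotting these against donor load helps, but a flat relationship does not clear the donor.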